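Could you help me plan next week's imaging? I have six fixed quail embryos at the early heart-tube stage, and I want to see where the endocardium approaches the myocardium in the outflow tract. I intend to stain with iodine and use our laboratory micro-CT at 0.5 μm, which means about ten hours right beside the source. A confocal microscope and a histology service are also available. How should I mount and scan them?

Build your mount around a reflective Mylar heat shield. Ten hours of radiant heating can soften edges and collapse the endocardium, and neither a rigid holder nor drift correction deals with tissue changing shape.

Take confocal images before staining, because preparation can shrink the spaces you care about. Then place each stained embryo in just-melted cocoa butter in a roughly 4 mm straw. When it has hardened, put a few close turns of Mylar over the embryo, secured beyond the field of view. You will lose very little X-ray signal.

Rotate the mount fully to check clearance, allow it to equilibrate, and take two projections at the same angle several minutes apart. If the embryo moves, add turns or back away from the source.

Expect the crystalline butter to look smooth even at 0.5 μm, so begin segmentation with an intensity threshold. Use histology to confirm the endocardium.

The best number of layers is not established. Reserve one embryo for a shielded scan followed by a bare one to judge the benefit.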